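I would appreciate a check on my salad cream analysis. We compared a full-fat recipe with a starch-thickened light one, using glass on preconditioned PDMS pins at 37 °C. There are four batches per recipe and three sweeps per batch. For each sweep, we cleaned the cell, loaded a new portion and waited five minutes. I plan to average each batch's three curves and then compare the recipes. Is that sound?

Yes, go ahead and average them. Sweeps need separate treatment when they run consecutively on the same portion, because each then measures a more worked emulsion, and thickened light products can change more than full-fat ones. You loaded a new portion for every sweep and gave each the same wait. All your curves therefore describe nearly intact salad cream with the same history, and they are ordinary technical replicates.

At each speed, calculate the batch mean as (μ_a + μ_b + μ_c)/3. Include all three curves, since the pins were already conditioned and the earliest has no special status. Then calculate each recipe's mean and standard deviation from its four batch means, and plot both recipes together against log speed. Keep the slow end so that any boundary friction peak is visible.

For a formal comparison, choose a feature beforehand, such as peak friction, and report the difference with a confidence interval based on four batches per recipe. Describe the result as the lubrication of freshly loaded product.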